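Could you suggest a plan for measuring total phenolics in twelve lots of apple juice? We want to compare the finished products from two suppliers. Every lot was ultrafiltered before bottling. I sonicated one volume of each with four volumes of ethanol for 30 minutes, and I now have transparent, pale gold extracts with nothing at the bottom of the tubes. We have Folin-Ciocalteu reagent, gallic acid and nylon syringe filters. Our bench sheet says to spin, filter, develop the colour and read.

The usual approach is to clarify and then react, and its flaw is that particles can carry reactive material into the waste. With a cloudy juice, that can cost roughly a fifth to a third of the Folin response, even after sonication in ethanol. Such extracts should be reacted with their solids and filtered just before reading.

Your juices, however, were ultrafiltered, and adding ethanol produced neither haze nor sediment. There are no solids to lose, so follow your bench sheet.

1. Spin the extracts at low speed and pass them through 0.22 μm nylon, treating every lot alike.
2. Prepare gallic acid standards from 10 to 50 mg/L and a reagent blank. Make two dilutions of each extract within that range, matching the ethanol content across all tubes.
3. Mix 0.5 mL of each solution with 2.5 mL of tenfold diluted Folin reagent. After five minutes, add 2.0 mL of 7.5% sodium carbonate.
4. Leave each tube for 60 minutes at room temperature and read at 760 nm. Include a sample blank with water in place of the Folin reagent to account for the juice's own colour.
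5. Fit the standard line and calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope. Include the fivefold dilution from extraction.
6. Confirm that the two dilutions give the same juice concentration, then compare the suppliers with lots as your replicates.

Report the results as gallic acid equivalents per litre of bottled juice. Folin also responds to ascorbate and other reductants, so ask whether either supplier adds vitamin C before you attribute a difference to phenolics. Whatever the factory's membranes removed is no longer part of the product you were asked to compare.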